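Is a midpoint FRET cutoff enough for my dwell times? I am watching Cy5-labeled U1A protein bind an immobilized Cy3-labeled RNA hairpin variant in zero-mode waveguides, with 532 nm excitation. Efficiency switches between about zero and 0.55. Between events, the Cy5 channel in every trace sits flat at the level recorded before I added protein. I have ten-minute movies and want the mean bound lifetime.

Quick cutoffs invent events and merge real ones when labeled protein sticks to the waveguide, because the acceptor then wanders upward without any donor drop. Your acceptor stays flat at its protein-free level between events, so that stray signal is absent and the midpoint cutoff is adequate.

After correcting background and bleed-through and removing donor blinks and bleaching, divide acceptor intensity by total intensity. Call frames bound above the midpoint, about 0.28 for your states, and take dwell times from consecutive bound frames.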